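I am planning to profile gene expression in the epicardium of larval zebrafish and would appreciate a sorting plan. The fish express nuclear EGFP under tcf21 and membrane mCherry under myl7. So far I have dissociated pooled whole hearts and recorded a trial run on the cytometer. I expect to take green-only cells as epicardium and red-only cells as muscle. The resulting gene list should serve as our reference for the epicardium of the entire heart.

Your green-only tube could miss part of the ventricle's covering. Some ventricular epicardial cells are weakly mCherry-positive, so removing them probably leaves an excess of outflow tract cells. General epicardial markers would look normal because both regions express them.

Before committing samples, find out where the two-color cells sit. Examine intact hearts of the same age by confocal microscopy, with the red channel sensitive enough for dim signal. Read individual planes to separate epicardium from underlying muscle, and tally green-only and two-color cells in each region.

Then set thresholds with nonfluorescent and single-color hearts, and display mCherry for every live green singlet. If imaging places the two-color cells in the epicardium, collect them along with the green-only cells. Your red-only muscle gate can stay.

Real doublets remain possible, so compare the two-color fractions from microscope and sorter. Confirm enrichment of postnb, wt1a and aldh1a2, and low sarcomeric transcripts relative to muscle.

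Evidence for this signal is limited to one reporter pair at 96 hours, so let your own images decide.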